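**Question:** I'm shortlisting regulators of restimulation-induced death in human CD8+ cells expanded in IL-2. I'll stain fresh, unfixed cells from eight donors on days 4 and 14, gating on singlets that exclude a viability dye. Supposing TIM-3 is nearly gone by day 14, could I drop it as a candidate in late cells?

**Best answer:** Most people would worry about dying cells binding antibody nonspecifically, but your gate deals with those.

What matters is that you would be trusting a negative from an agent delivered outside a closed structure. Silence may then mean that it never arrived. Spraying active jasmonate hormone on plants that lack it can fail to restore fertility, possibly because the buds shield the anthers. Your cell membranes similarly keep antibody from any internal TIM-3, so you could discard a real regulator.

So, no. These cells can lose surface TIM-3 by day 14 while gaining it overall, much of it inside. Limited evidence also suggests that it still promotes their death. Run surface staining beside an aliquot restained after fixation and permeabilization, and confirm with whole-cell blots. Then test function by knockdown, since a blocking antibody faces the same membrane.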